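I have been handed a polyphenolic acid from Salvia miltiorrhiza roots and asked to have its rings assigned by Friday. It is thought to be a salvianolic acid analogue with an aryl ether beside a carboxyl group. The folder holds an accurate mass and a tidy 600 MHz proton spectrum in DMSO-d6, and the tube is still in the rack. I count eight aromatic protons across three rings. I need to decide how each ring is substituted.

A DMSO-d6 spectrum of such an acid gives only a lower bound on C–H protons, because aromatic and oxymethine peaks can broaden away while the others remain crisp. My eight could really be nine, and I would then draw one substituent too many. Unless the assignments already satisfy the formula, I will put a few microlitres of D2O into that tube and count again, watching for broad newcomers. Should any signals still be absent, I will run HSQC and HMBC at around 328 K. The ring patterns can wait until then.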